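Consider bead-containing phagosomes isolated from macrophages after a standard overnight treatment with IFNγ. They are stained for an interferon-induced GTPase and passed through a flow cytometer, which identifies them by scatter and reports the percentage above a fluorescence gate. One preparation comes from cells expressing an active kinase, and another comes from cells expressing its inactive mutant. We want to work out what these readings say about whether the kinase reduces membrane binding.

Suppose induction supplies T molecules and the kinase disables at most K. If loading tracks the remainder, its fractional reduction is K/T whenever T exceeds K. Raising T a hundredfold thus shrinks a 50% reduction to 0.5%. Gating loses further information, because halving a bright phagosome's fluorescence leaves it positive.

This model is unproven, but testable. Titrate IFNγ down to the lowest dose giving reliable loading, measure background-subtracted fluorescence across all phagosomes, and calculate 1 − (active mean / inactive mean). Accept a negative only if it holds there and along the rising curve.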